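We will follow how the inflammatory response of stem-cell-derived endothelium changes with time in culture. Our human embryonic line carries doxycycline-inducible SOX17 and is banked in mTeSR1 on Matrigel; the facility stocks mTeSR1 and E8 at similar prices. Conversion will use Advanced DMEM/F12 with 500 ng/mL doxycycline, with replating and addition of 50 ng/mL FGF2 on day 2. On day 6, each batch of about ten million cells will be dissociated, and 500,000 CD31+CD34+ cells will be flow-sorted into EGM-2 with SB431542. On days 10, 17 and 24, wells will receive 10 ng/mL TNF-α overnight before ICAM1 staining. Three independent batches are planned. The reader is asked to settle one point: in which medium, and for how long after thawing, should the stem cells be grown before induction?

Your cells will come out of the freezer already adapted to mTeSR1 and Matrigel. Putting them into E8 would add adaptation to a leaner, albumin-free medium on top of thaw recovery, and it saves you no money, so there would need to be a biological reason to switch.

One candidate is the state in which they meet doxycycline. The two media differ in albumin, lipids and lithium, among other things, and could leave cells differently disposed to respond to SOX17, particularly as your conversion has no separate mesoderm induction step. That might change efficiency, but nothing you describe points to E8 being better. You also need only 500,000 cells from about ten million, or 5%. Even assuming you lose half during sorting, 10% conversion would do, and the sort reduces differences in purity between batches.

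Could the maintenance medium distort the inflammatory readout? By the first TNF-α exposure, the cells will have spent ten days out of it and been through replating, sorting and transfer to EGM-2. Direct carryover should be negligible. Any lasting imprint would be shared by the day 10, 17 and 24 wells of a batch, whose recent experience is dominated by EGM-2, SB431542 and time in culture. That gives no reason to prefer E8 either.

Timing matters more to the cell. Just after thawing, it is stressed, growing unevenly and possibly still affected by ROCK inhibitor if you use it, so immediate induction risks variable survival and conversion. A couple of passages normally restores steady growth. Keeping it for many more weeks brings no clear benefit and gives more opportunity for transgene silencing or culture-adapted variants, although neither is inevitable.

I would thaw into mTeSR1 on Matrigel and grow the cells for two passages, about 10 to 14 days, before induction. Start each of the three batches from its own vial on that same schedule, so that they are independent and of matched culture age. I am confident in the choice of medium, while the exact duration is a sensible convention with a few days' latitude.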